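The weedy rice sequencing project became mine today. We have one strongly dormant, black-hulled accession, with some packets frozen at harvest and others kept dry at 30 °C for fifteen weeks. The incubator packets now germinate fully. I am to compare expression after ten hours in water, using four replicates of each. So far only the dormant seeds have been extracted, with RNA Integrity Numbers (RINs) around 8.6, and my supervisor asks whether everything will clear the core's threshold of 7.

It may well not. Those warm months can cost about two RIN units despite perfect germination, and ten hours of soaking is unlikely to recover them. My estimate is therefore 8.6 − 2, or roughly 6.6. Accessions may differ, so I will check by extracting both lots together. Before submitting, I will ask the core to accept values near 6 and prepare all eight libraries with one degradation-tolerant method. A steady deficit beside intact controls would point to the treatment. I won't simply adjust for RIN, since that could also subtract the dormancy signal.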